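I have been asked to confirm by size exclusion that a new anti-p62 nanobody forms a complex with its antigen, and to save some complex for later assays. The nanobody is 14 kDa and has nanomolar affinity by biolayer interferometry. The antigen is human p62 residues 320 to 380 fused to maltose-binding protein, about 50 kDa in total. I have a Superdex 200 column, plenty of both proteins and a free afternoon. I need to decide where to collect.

A hasty reading could mistake a late peak for p62 broken apart by the nanobody, when here it should simply be spare nanobody. I should think about what is actually in the tube.

Disassembly is a concern with full-length p62, which polymerizes through its N-terminal PB1 domain. At least one UBA nanobody can disrupt those polymers from the opposite end of the protein, sending the complex later, near an assembly-defective mutant. But my antigen covers residues 320 to 380. It contains neither PB1 nor UBA, and maltose-binding protein is monomeric. There is no polymer to lose, so a PB1 mutant marker and particle counting would tell me nothing. The ordinary expectation applies, and the complex should elute somewhat earlier than the antigen.

First, I will equilibrate the column, spin both samples, and run each protein separately with the same buffer and injection volume. These traces will be my references, since the flexible p62 segment may make the fusion look larger than it is.

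Next, I will mix 20 micromolar antigen with 30 micromolar nanobody, leave it on ice for half an hour, spin it and inject. Those concentrations are far above the dissociation constant, so the antigen should be saturated at loading.

I will collect small fractions from ahead of the antigen's position through the free-nanobody peak. Going from about 50 to 64 kDa should give only a modest shift, so I will overlay the traces and run the fractions on a gel. Both proteins appearing together in the earlier peak, where nanobody alone is absent, will demonstrate the complex. A run with plain maltose-binding protein plus nanobody will check that the tag is not the binding partner.

Finally, I will pool the fractions containing both bands, leaving out the trailing edge. My report will say that the nanobody forms a complex with this fragment, and I can go ahead this afternoon.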